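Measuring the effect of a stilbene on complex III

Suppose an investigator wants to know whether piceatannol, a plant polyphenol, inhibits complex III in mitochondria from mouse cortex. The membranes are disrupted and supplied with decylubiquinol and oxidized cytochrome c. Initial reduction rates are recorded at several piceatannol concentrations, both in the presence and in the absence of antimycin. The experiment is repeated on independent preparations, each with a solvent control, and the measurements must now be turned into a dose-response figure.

Plot the total and antimycin-insensitive rates beside their difference, in the same absolute units, and establish which moved relative to each preparation's solvent control. Calculated activity equals total minus insensitive rate, so it falls when either the first decreases or the second increases. A redox-active compound can accelerate the insensitive reaction while leaving the total steady, and a blank at every dose will not correct this. That pattern suggests nonspecific electron transfer and leaves inhibition unproven. A declining total with a stable insensitive rate supports an effect on the enzyme.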